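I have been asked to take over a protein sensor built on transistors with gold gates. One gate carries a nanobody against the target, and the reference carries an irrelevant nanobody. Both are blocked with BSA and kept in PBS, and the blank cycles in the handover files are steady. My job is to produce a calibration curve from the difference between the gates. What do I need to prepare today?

Those blanks contained no protein, so I cannot trust the reference yet. Despite BSA, its potential can rise after touching proteins that rinse away, and my subtraction would count that as signal. Tonight I will store every gate, sensing and reference, in 10 nM lysozyme in 1× PBS at 4 °C. Tomorrow I will rinse and equilibrate them before taking baselines. The evidence for this conditioning is narrow, so I will challenge treated and untreated spares with protein, checking that treated references stay within blank variability and target binding survives.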